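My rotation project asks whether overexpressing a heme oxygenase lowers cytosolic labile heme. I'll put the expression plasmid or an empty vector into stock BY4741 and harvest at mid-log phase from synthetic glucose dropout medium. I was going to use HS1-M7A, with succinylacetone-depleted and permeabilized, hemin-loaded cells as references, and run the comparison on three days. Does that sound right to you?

Go ahead with M7A. Stock BY4741 carries the defective HAP1 of S288C, and under your growth conditions that puts M7A at about 20-60% occupancy, with room to fall. HS1 would be nearly saturated. A nearly empty M7A is a concern in strains with functional Hap1, which yours lacks.

Use your references to turn each eGFP/mKATE2 ratio R into (R − R_empty)/(R_full − R_empty). Compare the overexpressing cells with the same day's vector control, and take a consistent drop in occupancy as a decrease in labile heme.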